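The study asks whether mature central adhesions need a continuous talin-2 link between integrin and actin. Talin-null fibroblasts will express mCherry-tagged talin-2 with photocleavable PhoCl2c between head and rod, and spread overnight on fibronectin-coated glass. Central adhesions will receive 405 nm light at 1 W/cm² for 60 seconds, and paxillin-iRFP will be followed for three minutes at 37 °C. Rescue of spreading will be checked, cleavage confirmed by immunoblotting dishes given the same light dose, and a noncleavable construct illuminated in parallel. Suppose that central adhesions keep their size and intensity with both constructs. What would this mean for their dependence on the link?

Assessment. Unchanged adhesions would show that the link is dispensable only if it was actually broken during observation. Compensation by talin-1 is excluded by the null background, and rescued spreading would establish that the construct functions. Bleaching or light damage would tend to alter the paxillin signal, and the illuminated noncleavable control covers both.

Surviving intact talin deserves more attention. Photoconversion is unlikely to be complete, and unexposed molecules can exchange into a locally illuminated adhesion. The immunoblot would expose grossly inefficient cleavage, while replacement would have to be fast to conceal even a transient dip. A residual intact fraction therefore limits the claim, although a strong cleavage result would reduce that concern.

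The larger difficulty lies in how PhoCl works. Violet light cuts the backbone at the chromophore, but the short resulting peptide remains inside the barrel until it dissociates in a separate, slower step that can take minutes and need not finish. Until then, head and rod are still connected. SDS separates the pieces regardless, so the blot would look identical whether they had parted in the cell or remained together. Tension might pull the peptide out quickly, but central adhesions generally bear less force than peripheral ones, and that assistance cannot be assumed. Three minutes must accommodate both release and detectable paxillin loss. Cut but still associated talin could thus behave just like the noncleavable control throughout the recording.

The result should be read as inconclusive about dependence on the link. That judgment is firm, although delayed separation is only a plausible explanation, and these adhesions may truly persist through other connections. The experiment should be repeated with imaging extended to about twenty minutes and with head and rod distinguishably labelled, so that their separation can be assessed within the illuminated adhesions. Paxillin that persists after most of the talin there has demonstrably come apart would support independence from a continuous link, whereas paxillin loss that tracks separation would indicate a continuing requirement.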